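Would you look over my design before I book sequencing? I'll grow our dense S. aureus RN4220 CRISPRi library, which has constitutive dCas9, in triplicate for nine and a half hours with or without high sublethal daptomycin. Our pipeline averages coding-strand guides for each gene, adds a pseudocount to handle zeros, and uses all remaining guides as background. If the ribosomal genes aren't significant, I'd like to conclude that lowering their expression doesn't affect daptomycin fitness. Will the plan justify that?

It will not. By your harvest time, many coding-strand ribosomal guides will be too depleted to score in either arm. The pseudocount will turn those empty counts into ratios near one, so you could get your negative result whatever the biology.

The informative guides are sitting in your background set. Template-strand guides repress mildly and persist as partial loss-of-function alleles. In this system, they raise relative fitness for many ribosomal genes under several bactericidal antibiotics. Using them as controls can both hide those hits and bias the null. Mild inducible rplB knockdown also improves survival at a daptomycin dose that kills most wild-type cells, which already argues against your general claim.

Keep the cultures and revise the plan as follows.

1. Sequence the starting pool too, so that you can distinguish guides lost during growth from those scarce at the outset.

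2. Split the counts by strand and inspect the raw numbers before adding pseudocounts.

3. Build the null from intergenic guides alone. Calculate depth-normalized log2(treated/untreated) values and subtract the intergenic median.

4. Retain coding-strand scoring wherever counts hold up, as they do for many essential cell wall and division genes.

5. Where an essential gene's coding-strand guides fall below 10 reads in both endpoint arms, average its template-strand guides separately. Test that average against equally sized sets of intergenic guides, and label the result as a partial knockdown.

6. Report flat template-strand results as inconclusive, because repression may have been too weak to reveal anything.

7. Record each pool's doublings and compare positive shifts with the guides' cost without drug. If shift tracks cost, either unequal doublings or real protection tied to slow growth could be responsible.

8. Make one or two strains carrying enriched guides and count colonies with and without daptomycin, alongside a non-targeting control.

Drop the blanket negative conclusion, report the ribosomal genes individually, and claim protection where the colony counts confirm it.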